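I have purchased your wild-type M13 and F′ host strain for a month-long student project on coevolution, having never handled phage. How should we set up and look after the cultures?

I would run six infected and six uninfected lines, transferring them daily with a little fresh host and freezing samples weekly. M13 is a forgiving first phage because infected cells keep growing while releasing it, so expect cloudy cultures throughout.

Streak the host on medium that selects for its F′, as given on the strain sheet, since M13 needs the F pilus to infect. Grow six colonies separately in LB at 37 °C to an OD600 of about 0.3, then split each in two. Add roughly ten phage per cell to one half, around a billion PFU per ml, and leave the other uninfected. Freeze the starting hosts and keep the original phage in the fridge.

Each day, transfer 50 µl into 5 ml of fresh medium and shake at 37 °C, giving about 6.6 generations per transfer. Also add 50 µl of a 1:100 dilution of uninfected ancestor, grown overnight from frozen stock, to supply about 1% of the cells. Not every daughter inherits M13, so lines can lose it within weeks even with the F′ selected, and fresh hosts help maintain it, probably through new infections. Supplement the controls too, since this adds unevolved cells.

Pili are poorly made at 30 °C and below. If the F′ carries an antibiotic marker, keeping selection on prevents escape by simple plasmid loss. Refrigerating over weekends is fine if all lines are treated alike. Handle controls first, use filter tips, carry a medium blank and clean with fresh 10% bleach, as ethanol is unreliable against M13.

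Every week, freeze each line in 15% glycerol at minus 80 °C and refrigerate some filtered supernatant. Titre it each time, since growth cannot tell you whether phage remains. To count phage, mix 200 µl of growing ancestral host with 3 ml of 0.6% top agar at about 47 °C, pour onto an LB plate, and spot on 5 µl of tenfold dilutions. Cloudy plaques appear overnight. Test the controls too, and restart any contaminated line from its last clean stock. Falling titres in infected lines may reflect lower phage output, imperfect inheritance or resistance, and are worth following. Check lines that turn negative by M13 PCR.

Reserve the final week for comparing growth and testing ancestral and evolved phage against ancestral and evolved hosts. Use colonies confirmed to be phage free, because infected cells resist reinfection and look like resistant mutants. Have the students practise the plaque assay before day one.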